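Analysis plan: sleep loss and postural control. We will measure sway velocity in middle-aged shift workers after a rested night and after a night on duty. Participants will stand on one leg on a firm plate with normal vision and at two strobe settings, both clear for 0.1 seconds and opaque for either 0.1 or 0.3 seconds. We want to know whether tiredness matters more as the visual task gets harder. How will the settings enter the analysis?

Settings will be categories, reported as 50% occlusion at 5 Hz and 75% at 2.5 Hz, with sway expressed as percent change from normal vision. In young adults in this stance, a higher setting given second can fail to add sway, for unknown reasons. Because our workers might respond similarly, we will pilot both orders alongside eyes-open and eyes-closed trials, comparing velocity and failures. Main sessions will be counterbalanced where safe. We will interpret a sleep-by-setting interaction in terms of difficulty only if the higher setting proves reliably harder in both orders.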